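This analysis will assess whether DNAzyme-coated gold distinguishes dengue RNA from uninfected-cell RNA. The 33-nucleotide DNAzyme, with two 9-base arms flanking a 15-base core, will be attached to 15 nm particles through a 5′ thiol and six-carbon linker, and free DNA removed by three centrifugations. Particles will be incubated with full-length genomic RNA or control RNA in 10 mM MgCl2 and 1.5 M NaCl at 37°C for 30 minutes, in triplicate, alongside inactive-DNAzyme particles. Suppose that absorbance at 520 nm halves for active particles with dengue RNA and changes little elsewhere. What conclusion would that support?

The natural reading is that the particles recognise dengue RNA and aggregate in a way that requires an active DNAzyme. Tethering could hinder folding of the core or its access to a long, structured RNA, but that would weaken or abolish the response. It could not readily create a halving of absorbance confined to active particles with dengue RNA, so any hindrance has left enough activity to work. Salt and magnesium are common to all tubes, and the inactive particles control for RNA binding alone. The result would therefore support the conclusion that the conjugate distinguishes dengue RNA from uninfected-cell RNA under these conditions, consistent with target cleavage triggering aggregation.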